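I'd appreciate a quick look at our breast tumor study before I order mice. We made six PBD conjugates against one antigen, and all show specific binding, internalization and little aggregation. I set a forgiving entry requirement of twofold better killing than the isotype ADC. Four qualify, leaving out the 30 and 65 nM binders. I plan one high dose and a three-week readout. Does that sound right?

Restore both excluded conjugates. Even twofold is too demanding when cells die nonspecifically at concentrations too low for those antibodies to bind much. Either could win in mice by spreading further from vessels and circulating longer, though few antibodies have been examined this way. Your binding and internalization results already qualify all six. Run them with isotype, matching molar dose and drug loading. Add successive threefold lower doses, because a high dose conceals differences. Collect blood through at least day 21, watch for rebound through days 42–49, and favor lasting, well-tolerated control at low dose.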